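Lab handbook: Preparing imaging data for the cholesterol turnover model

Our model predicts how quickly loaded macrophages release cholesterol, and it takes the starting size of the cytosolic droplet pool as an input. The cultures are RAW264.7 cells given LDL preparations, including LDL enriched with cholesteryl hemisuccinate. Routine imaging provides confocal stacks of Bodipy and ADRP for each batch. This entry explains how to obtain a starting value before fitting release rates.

Do not enter ADRP-ringed volume directly as the droplet pool. With hemisuccinate-enriched LDL, the rings can surround lipid that appears to be trapped in endolysosomes. The model would then mistake lysosomal retention for slow droplet turnover.

1. Load for 24 to 48 hours, with acetylated LDL as the droplet reference and native LDL as the baseline. Include serum to prevent heavy loading by native LDL, and track viability because the hemiester is toxic.
2. Add LAMP-2 to the Bodipy and ADRP stain. The result depends chiefly on this step, since only a shared stain shows whether a particular ringed body has a lysosomal membrane.
3. Take line profiles in single slices, because projections merge neighboring structures. Fix the LAMP-2 ring threshold so that reference droplets are negative.
4. Assign any Bodipy core flanked by LAMP-2 peaks to endolysosomes, regardless of ADRP. Assign a body to droplets only when it has ADRP and no LAMP-2 ring. Do not sort by size, which is only suggestive.
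5. Calculate each class's fraction per cell as its summed volume divided by total Bodipy volume. List double-positive and unresolved bodies separately so that the uncertainty stays visible.
6. Check the assignment independently, because other labs report mixed results and the evidence covers one line and one hemiester at high doses. Electron microscopy should show a bilayer around trapped lipid and a monolayer around droplets. By mass spectrometry, trapped cholesteryl esters should keep a linoleate-to-oleate ratio nearer the input's than the droplet reference does. A 96-hour chase without particles should mainly deplete droplets.
7. Enter only the confirmed droplet class as the cytosolic pool, and give endolysosomal lipid its own pool. Refit with unresolved volume in each pool in turn to see whether the rates depend on it.

Archive hemisuccinate batches lacking LAMP-2 as "ADRP-decorated neutral lipid structures", probably endolysosomal, and exclude them from fitting.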